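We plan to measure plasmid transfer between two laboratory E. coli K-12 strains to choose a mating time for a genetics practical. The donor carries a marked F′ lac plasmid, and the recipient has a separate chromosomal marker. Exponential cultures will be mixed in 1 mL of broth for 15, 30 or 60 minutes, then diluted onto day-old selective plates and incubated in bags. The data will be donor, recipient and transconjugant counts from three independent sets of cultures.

The essential step is to divide transconjugants per mL by total recipients per mL from the same tube at the same time, using the ordinary broth mating as planned.

Moisture would be a concern with RK2, whose transfer favours cells immobilised on a surface. For RK2 matings into Clostridium ljungdahlii, one concentrates large cultures into about 100 µL and lets them dry on agar aged for days. Our donor carries F, whose long, flexible pili capture partners in suspension and allow efficient transfer in liquid. We therefore need neither dried mating plates nor larger cultures. The bagged plates serve only for counting.

The work will proceed as follows.

1. We will keep the starting densities and donor-to-recipient ratio constant and incubate at 37 °C without vigorous shaking, which would break mating pairs.
2. At each time, we will vortex a sample hard, chill it and dilute it promptly to limit further transfer.
3. We will plate serial dilutions on media selecting for donors, for all recipients and for recipients carrying the plasmid. Plates need only be free of surface droplets so that colonies remain separate.
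4. Each parent will also be plated alone on the double selection. Appreciable growth there will prompt a check of the strains and medium. A sample plated immediately after mixing will estimate transfer during handling.
5. Using plates with about 30–300 colonies, we will calculate cells per mL as colonies multiplied by the fold dilution and divided by the plated volume in mL. Samples without colonies will be reported as below the detection limit.
6. We will plot each replicate's ratio on a logarithmic axis and report the geometric mean and range for each time. Because growth and onward transfer contribute to later counts, the ratio will describe overall yield.

We will choose the shortest mating that gives countable transconjugant plates, clearly above the controls, in all three replicates.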